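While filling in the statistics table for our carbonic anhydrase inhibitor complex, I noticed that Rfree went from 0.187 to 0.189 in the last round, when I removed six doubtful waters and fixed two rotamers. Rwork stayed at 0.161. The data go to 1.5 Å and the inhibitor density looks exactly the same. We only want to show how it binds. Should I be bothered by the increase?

No, a rise of 0.002 is too small to matter. With a typical test set of one or two thousand reflections, Rfree itself is uncertain by roughly 0.003 to 0.005, and shifts like yours are routine after small edits. An Rwork of 0.161 and Rfree of 0.189 are healthy at 1.5 Å. Removing unsupported waters and correcting rotamers are good reasons to keep the new model.

Report 0.161 and 0.189, and take the rest of the refinement statistics from that same run so that the water count and average B-factors match the deposited coordinates. For the binding figure, show an inhibitor omit or polder map contoured at about 3 sigma, and state the map type and level in the legend.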